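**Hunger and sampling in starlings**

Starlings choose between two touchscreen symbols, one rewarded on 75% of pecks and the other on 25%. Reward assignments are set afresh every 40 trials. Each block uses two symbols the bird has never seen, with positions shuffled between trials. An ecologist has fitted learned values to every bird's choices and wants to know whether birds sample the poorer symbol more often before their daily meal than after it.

Choosing the poorer symbol can reflect habit when a familiar pair swaps payoffs, because the former favourite keeps attracting pecks long after its value drops. These starlings, however, get new symbols in every block, so no former favourite remains on screen.

The ordinary exploration score is therefore appropriate. Reset fitted values at each block's start and omit trials with tied values. Divide the number of pecks at the symbol with the lower pre-choice value by the number of remaining trials. Then compare hungry and fed sessions within each bird.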